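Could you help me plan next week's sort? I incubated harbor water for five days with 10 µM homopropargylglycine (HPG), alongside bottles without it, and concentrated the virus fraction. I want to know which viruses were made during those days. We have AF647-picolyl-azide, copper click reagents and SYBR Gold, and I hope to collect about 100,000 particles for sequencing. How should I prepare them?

Set aside six hours for an oxygen-free click reaction with very dilute dye. Virions barely register on a sorter, so the customary 30 minutes can leave them buried in noise. The longer reaction can raise brightness and lower background while leaving DNA you can sequence.

Wash both concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters. Bubble every solution with argon to preserve catalytic Cu(I). Make each reaction about 250 µL, containing just 0.1 µM azide dye with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh sodium ascorbate. Incubate in the dark at room temperature, capped with little headspace.

Wash again, stain with SYBR Gold, keep at 4 °C and sort within 12 hours. Gate AF647 against side scatter using the identically clicked no-HPG control. Lyse by liquid nitrogen freezing and alkali, then run multiple displacement amplification.

Six hours is not a proven optimum. Click portions of both concentrates for 30 minutes too, and adopt that time only if it resolves your labeled population at the same settings.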